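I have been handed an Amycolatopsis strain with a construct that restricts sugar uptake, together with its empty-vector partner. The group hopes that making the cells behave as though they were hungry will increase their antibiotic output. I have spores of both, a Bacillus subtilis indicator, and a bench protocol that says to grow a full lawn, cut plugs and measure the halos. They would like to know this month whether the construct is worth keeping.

If the construct imitates hunger, I need a control that is still well fed when I sample it. A full lawn probably runs through its nutrients early and may start making antibiotic by itself. I could then see matching halos and discard a construct that works. The spore count is my most important decision.

First, I will determine viable counts and dilute both stocks to 10⁴ spores per mL. Spreading 100 µL gives 10³ per plate, and I must resist adding more when the plates look bare.

Second, I will pour exactly 20 mL per 9 cm dish to keep the food supply equal. I will start with R2YE without added phosphate, provided this organism grows on it. Quieting the control with extra phosphate could shut down both strains.

Third, I will add plates at 10⁴ and 10⁵ spores. The density effect rests on limited Streptomyces work, and other labs report mixed results, so I need to see for myself where my control switches on.

Fourth, I will incubate at 28 °C and cut plugs from similarly covered areas at 48, 72 and 96 hours. Parallel cultures on cellophane will give me dry weights, since a halo also reflects how much mycelium grew.

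Fifth, I will pick a density and time at which both strains grow reliably and the control halo stays small, then repeat that comparison independently. If the control is active everywhere, I will use fewer spores or sample earlier.

Finally, I will plot diameter against log₁₀ concentration for diluted extract to obtain the slope b. Assuming similar active compounds, a diameter difference Δd means a ratio of about 10^(Δd/b). Similar halos can conceal quite different amounts, so before I recommend dropping the construct, I will run extracts of mycelium and agar from both strains on the same LC-MS instrument.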